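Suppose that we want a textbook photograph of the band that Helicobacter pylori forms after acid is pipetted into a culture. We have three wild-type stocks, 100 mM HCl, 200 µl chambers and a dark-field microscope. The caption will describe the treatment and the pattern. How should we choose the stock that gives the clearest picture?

Comparing strains by a late pattern can mislead when the pattern is used to infer its mechanism. Overlapping receptors can conceal each other, and a bandless mutant may still flee gradients, probably because added acid lowers pH throughout the chamber.

Both overlap and acidification may well occur here. But the photograph assigns no receptor and makes no claim about gradient sensing. The clearest band is the clearest band however it arises.

Use the ordinary addition. Match the cultures for density, add 10 µl of acid at the same position in each chamber, and photograph every minute under identical lighting. Choose the stock that most consistently gives a sharp band.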